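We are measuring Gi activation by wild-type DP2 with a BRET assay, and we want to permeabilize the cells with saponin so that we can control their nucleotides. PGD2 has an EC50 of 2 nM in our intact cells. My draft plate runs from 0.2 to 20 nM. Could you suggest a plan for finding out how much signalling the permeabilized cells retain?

A quick run of that plate could suggest that saponin had destroyed most signalling when the receptor simply needed more PGD2. Permeabilization often weakens prostanoid binding. This affects even unamplified receptor sensors, and matching buffers doesn't prevent it. Allow for about a 30-fold potency loss in your assay, which would put the EC50 at 60 nM and your highest well at a quarter of maximum.

Replace the series with 0.6, 2, 6, 20, 60, 200, 600 and 2,000 nM. Include intact cells, examine the raw amplitudes, and compare maxima only once both curves have plateaued.

Titrate GTP, starting near 1 µM, and subtract the response to GTP alone. Confirm that apyrase abolishes signalling. Low GTP can stabilize receptor–G protein complexes and conceal weaker binding, so an unchanged EC50 would not prove unchanged affinity. Antagonist Schild plots in both preparations would address that.

The supporting evidence is narrow and other groups' findings are mixed. Use 30-fold only to lay out the plate, then report the shift you actually measure.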